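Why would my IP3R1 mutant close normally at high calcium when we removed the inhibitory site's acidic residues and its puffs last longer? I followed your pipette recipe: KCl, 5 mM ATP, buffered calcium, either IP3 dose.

Most likely, the 5 mM ATP is hiding the defect. Free ATP tunes IP3R1's calcium sensitivity, and without magnesium, 5 mM is saturating and far more than a cell contains. An inhibitory-site mutant can then close like wild type at either IP3 dose, yet still give longer puffs in cells.

Use 100 µM Na-ATP, near its EC50, with no magnesium and 1 µM IP3. Compare wild type and mutant at about 0.2, 1, 3, 10, 30, 100 and 300 µM free calcium. Lower ATP shifts the curve rightward, so look for higher mutant Po above 10 µM. Keep 5 mM ATP as a second condition, since not every site may behave this way.

ATP also binds calcium, so verify free calcium with an electrode at each ATP level. Use dibromo-BAPTA or HEDTA in the low micromolar range and NTA above that, since EGTA buffers poorly there. Make sure the closure reverses on lowering calcium, if you can exchange solutions, because rundown looks similar.

If the curves still overlap, those residues may not be essential, or inhibition may simply develop more slowly, which rapid calcium steps on cytoplasmic-side-out patches would reveal. Puff duration also depends on cluster size, reopening and local store content. Compare puffs at matched expression in an IP3R-null background, since native subunits could restore inhibition and extra channels could prolong puffs.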